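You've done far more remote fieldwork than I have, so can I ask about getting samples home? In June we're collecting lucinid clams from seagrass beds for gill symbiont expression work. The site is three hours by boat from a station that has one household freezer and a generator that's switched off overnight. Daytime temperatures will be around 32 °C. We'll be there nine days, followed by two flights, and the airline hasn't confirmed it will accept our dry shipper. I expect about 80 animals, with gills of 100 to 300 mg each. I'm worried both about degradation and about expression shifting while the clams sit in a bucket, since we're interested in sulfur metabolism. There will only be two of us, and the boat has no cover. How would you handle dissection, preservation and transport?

I'd preserve the gills in RNAlater on site, so nothing depends on the shipper.

1. Dig a few clams at a time and dissect within five minutes under an umbrella, recording the delay.
2. Blot the gills, slice them under 5 mm thick and submerge in prefilled tubes holding 3 mL. Bring about 100.
3. Keep tubes in a shaded cooler with ice packs, and chill overnight before freezing.
4. Pack the freezer with water bottles to buffer outages. If it still thaws, use a steadily cold cooler, since samples keep about a month at 4 °C.
5. Fly them in insulated checked baggage with frozen gel packs, permits and the safety data sheet. A few days below 25 °C is fine. Store at −80 °C once home.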